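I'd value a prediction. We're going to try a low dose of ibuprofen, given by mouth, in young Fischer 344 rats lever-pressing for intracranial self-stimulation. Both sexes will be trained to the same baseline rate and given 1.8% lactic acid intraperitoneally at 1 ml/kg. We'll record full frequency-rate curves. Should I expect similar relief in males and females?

Matching groups at rest doesn't match their reaction to a provocation. Wherever one reacts less, a weak treatment has an easier job there and looks more effective. Your males may get the easier job, making ibuprofen seem a male-only analgesic.

For reasons unknown, Fischer females can show a fall in maximal rate at 1.8% that males reach only at 5.4%. At your concentration, males may show just a slight rightward shift. Reports from other labs are mixed, so test this first.

Raise the concentration stepwise in a few animals of each sex until maximal rate falls partially and about equally, and use those strengths. Don't move everyone to 5.4%, since the little evidence available says one injection can nearly wipe out female responding, with recovery incomplete at two weeks. See each rat back to its initial baseline before testing it again.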